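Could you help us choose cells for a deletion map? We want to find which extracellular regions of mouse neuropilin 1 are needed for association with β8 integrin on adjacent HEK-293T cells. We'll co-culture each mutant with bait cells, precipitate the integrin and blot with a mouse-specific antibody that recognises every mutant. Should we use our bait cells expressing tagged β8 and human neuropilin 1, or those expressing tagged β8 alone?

Your second option asks a protein to bind without a companion from its own membrane. Companions can add contacts or hold a protein in a working shape, so leaving them out can make real binding disappear. People who map antibodies to HIV meet something similar: an isolated envelope subunit often fails to soak up antibodies against a sugar site that it carries, possibly because they prefer the assembled envelope.

Here the companion is neuropilin itself. With integrin-only bait cells, expect even full-length neuropilin to go undetected. Every deletion would look dead, and you would have no map.

Take the first option. On the limited evidence available, β8 recovers a neighbour's neuropilin only when the bait cell is supplied with neuropilin as well. Keep the human protein constant, and put the mouse constructs only in the neighbours, including full-length protein as your reference. Mix about 24 hours after transfection and co-culture for 48 hours.

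Score mouse signal divided by recovered integrin, since human neuropilin can come down from the bait's own membrane. Count only signal above that from empty-vector neighbours and from separately grown, combined lysates, with a no-bait lane clean.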